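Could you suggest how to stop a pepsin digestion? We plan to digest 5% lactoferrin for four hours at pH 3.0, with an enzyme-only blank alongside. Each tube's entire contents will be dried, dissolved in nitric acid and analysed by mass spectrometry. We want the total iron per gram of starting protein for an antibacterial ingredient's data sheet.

You might worry about iron arriving with the pepsin, but your blank accounts for that.

The customary stop involves heating a biological mixture, which can wreck fragile structures without any visible sign. In lactoferrin digests, it can cut antibacterial potency about twentyfold compared with raising the pH to 8.0, even though the peptide lactoferricin survives heat.

That damage matters only when the measurement depends on those structures. Yours counts iron atoms. Fragments may unfold, clump or release their metal, but it all stays in the tube, and you are dissolving everything in acid.

So use the ordinary stop. Hold the capped samples and blank at 80 °C for 15 minutes, cool them, dry and analyse them as planned, and subtract the blank.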